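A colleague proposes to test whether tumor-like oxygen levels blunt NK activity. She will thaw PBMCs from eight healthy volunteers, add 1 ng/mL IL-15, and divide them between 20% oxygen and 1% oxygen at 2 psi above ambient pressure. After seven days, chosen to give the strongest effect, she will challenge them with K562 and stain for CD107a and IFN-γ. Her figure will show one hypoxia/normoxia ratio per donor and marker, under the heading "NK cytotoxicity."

The essential revision is to harvest on day 3. At that time, hypoxic NK cells in these cultures give less CD107a and IFN-γ than controls. Waiting until day 7 erases the CD107a difference and puts IFN-γ higher in hypoxia, so the intended schedule would suggest that low oxygen does no harm. The heading also needs attention, because neither marker measures cytotoxicity. I recommend this procedure.

1. Divide each volunteer's whole PBMCs between the two oxygen conditions in 1 ng/mL IL-15. Do not enrich the cells for this part, as enriched NK cells do not show the IFN-γ suppression.

2. On day 3, challenge with K562 for five hours, keeping each culture at its own oxygen level and including wells without targets. Retain K562 as the target, since antibody-coated Raji cells would expose only the CD107a deficit.

3. Gate on NK cells and, for each marker, subtract the unstimulated percentage from the stimulated percentage.

4. Divide each donor's corrected hypoxic value by the corrected normoxic value. Show both values next to the ratio, because a fall in the control can make the ratio look like improvement under hypoxia.

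5. Measure killing in its own experiment. Culture enriched NK cells under the same two conditions, combine them with targets at 2:1, and image target death for up to 48 hours at 20% oxygen. Hypoxic enriched cells kill less by day 3 and are still impaired on day 7, when their CD107a looks normal, so her original harvest day is suitable for this part. The result will describe enriched cells, as the course of killing in whole PBMCs has not been established.

She should go ahead with the flow assay on day 3, title that figure "Degranulation and IFN-γ," and reserve "cytotoxicity" for the imaging data.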